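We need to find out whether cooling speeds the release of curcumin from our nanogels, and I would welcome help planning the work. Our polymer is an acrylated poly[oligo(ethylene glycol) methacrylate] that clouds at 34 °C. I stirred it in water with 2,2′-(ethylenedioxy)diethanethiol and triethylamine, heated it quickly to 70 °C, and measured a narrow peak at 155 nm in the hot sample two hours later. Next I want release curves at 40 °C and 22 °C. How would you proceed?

The natural first move is to load this batch and dialyse it at both temperatures. However, your particles may simply dissolve at 22 °C, which could masquerade as release from a swelling gel. Polymer collapsing from water probably leaves most of the dithiol and amine outside, giving small but effectively uncrosslinked aggregates. Cool an aliquot and see whether its scattering disappears.

I would remake the carriers with all three ingredients dissolved together in tetrahydrofuran. Use 0.5 mg/mL polymer, half a mole of dithiol per mole of acrylate measured by NMR, and catalytic triethylamine. Drip this straight away into three volumes of briskly stirred deionized water at 70 °C. Give it two hours at that temperature, vented in a hood, and keep buffer salts out until it has cured.

These conditions come from a single copolymer, so verify that yours keeps scattering, swells at 22 °C and shrinks when rewarmed. Otherwise, adjust the dithiol and catalyst. Only then load the curcumin and collect both curves, with a free-curcumin control at each temperature.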